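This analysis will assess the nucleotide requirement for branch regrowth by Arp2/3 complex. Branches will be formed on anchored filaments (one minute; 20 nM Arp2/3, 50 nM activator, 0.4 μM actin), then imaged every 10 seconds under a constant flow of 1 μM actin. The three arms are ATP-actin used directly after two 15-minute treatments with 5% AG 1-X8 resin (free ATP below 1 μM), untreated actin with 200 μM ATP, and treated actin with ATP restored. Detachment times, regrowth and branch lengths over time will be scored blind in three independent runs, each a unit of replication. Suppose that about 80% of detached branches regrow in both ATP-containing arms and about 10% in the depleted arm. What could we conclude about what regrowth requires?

The resin removes free ATP, while actin largely keeps the ATP held tightly in its cleft. Because the flow supplies no new Arp2/3 or activator, regrowth reports on complexes left on the mother filament.

Depletion could mimic an Arp2/3 requirement if the monomers lost their nucleotide and polymerized poorly. However, with roughly nanomolar affinity for ATP, most actin at 1 μM will stay loaded when used directly. It should add roughly ten subunits per second, and even half that rate would give a visible branch within about a minute. This could not plausibly turn 80% into 10%, and the recorded branch lengths will show the elongation rate in each arm.

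If the pattern holds in all three runs, we will conclude that efficient regrowth requires free ATP in addition to that carried by actin. Rescue by restored ATP excludes lasting resin damage or removal of another essential component. The likely explanation is that retained Arp2/3 must exchange ADP for ATP before nucleating again, although this assay does not measure exchange directly.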